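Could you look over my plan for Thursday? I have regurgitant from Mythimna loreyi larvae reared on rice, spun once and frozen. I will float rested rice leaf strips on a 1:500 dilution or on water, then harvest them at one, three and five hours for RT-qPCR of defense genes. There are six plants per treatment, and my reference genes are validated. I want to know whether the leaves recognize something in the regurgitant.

A hasty decision to dialyze could understate recognition by removing small elicitors. Dialysis matters when you measure H2O2 from leaf strips with luminol, because crude secretions suppress the light and can hide the burst even at 1:500. You are measuring transcripts in extracted RNA, so there is no luminol reaction to suppress.

Use the crude regurgitant as planned. Freeze the strips promptly at each harvest, extract RNA, normalize to your reference genes, and compare with water-treated strips from the same time point, treating each plant as a replicate.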